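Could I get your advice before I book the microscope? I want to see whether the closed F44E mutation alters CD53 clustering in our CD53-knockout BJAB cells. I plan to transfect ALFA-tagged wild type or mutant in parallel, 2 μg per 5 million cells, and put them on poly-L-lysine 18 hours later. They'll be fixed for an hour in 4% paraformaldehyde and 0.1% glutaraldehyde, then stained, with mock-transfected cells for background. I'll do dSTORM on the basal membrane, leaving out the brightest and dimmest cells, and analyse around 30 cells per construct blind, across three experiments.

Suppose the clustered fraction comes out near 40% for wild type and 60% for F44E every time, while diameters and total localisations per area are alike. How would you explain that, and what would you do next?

Imagine we report that F44E increases clustering and later prove wrong, despite clean mock cells and blind analysis. What could those controls have missed?

One candidate is that we are imaging tagged protein expressed from a plasmid. Crowding or the tag could shift clustering away from its native level. To create our difference, though, either would have to act unequally on the two constructs. Both carry the same small tag, neither competes with endogenous CD53, and similar localisations per area suggest similar amounts in the membrane we image. Moving the clustered fraction by twenty points through dosage would need an appreciable expression difference, which we don't see. Native percentages may differ, but this is an unlikely explanation for the contrast.

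Another candidate is apparent clustering from repeated blinking or movement after fixation. Blinking does inflate clustered fractions, but with the same label and imaging conditions it should affect both alike. The mutant would need substantially more blinks per molecule, offset by fewer labelled molecules to leave the totals equal, which is an unlikely coincidence. An hour of fixation including glutaraldehyde also leaves little scope for the stain to gather proteins together.

So we would read this as F44E shifting a larger share of CD53 into clusters of about the same size. With equal totals, we have about 1.5 times as many clustered localisations, meaning more clusters, more densely filled clusters, or both. That fits the closed conformation favouring cluster entry or retention, although one substitution can't separate closure from other effects of that residue.

Book the microscope as planned. Next, we would extract clusters per area and localisations per cluster from the same data to distinguish those possibilities. We could then test an independent closing mutation and examine association with partners such as CD45, using near-endogenous expression if we want native percentages.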